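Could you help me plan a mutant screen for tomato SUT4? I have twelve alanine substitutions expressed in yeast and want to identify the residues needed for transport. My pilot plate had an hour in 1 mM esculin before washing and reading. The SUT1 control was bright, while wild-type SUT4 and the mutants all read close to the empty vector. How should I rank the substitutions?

Ranking must wait until the wild type gives a signal. SUT4 transporters tend to have low affinity, so even a functional one can match the empty vector at 1 mM esculin, however bright SUT1 looks. Repeat with 8 mM at pH 5, treating the empty vector identically. Then add 20 mM sucrose during uptake, which should reduce fluorescence clearly more than glucose or sorbitol does. Results vary between labs, so check 1, 2, 4 and 8 mM on your wild type. Screen the mutants once its uptake is reproducible and specific.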